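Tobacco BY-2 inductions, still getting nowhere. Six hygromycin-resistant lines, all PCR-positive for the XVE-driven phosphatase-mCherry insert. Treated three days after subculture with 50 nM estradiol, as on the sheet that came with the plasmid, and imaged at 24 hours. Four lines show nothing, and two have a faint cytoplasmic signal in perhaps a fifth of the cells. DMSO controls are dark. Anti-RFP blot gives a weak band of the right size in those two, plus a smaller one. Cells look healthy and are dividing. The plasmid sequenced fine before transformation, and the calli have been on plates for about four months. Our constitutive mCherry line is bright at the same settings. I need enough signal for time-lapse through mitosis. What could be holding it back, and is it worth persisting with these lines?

My best bet is too little estradiol. BY-2 cells are commonly induced with 2 to 10 µM, at least forty times your dose, so these lines deserve another test.

Give the two responders DMSO, 0.05, 0.5, 2 and 10 µM, keeping solvent at 0.1%, and image at 6, 24 and 48 hours. Try the other four at 10 µM too. Blot the 24-hour samples.

If most cells brighten, use the lowest dose you can film, since excess phosphatase may disturb mitosis. If a minority become bright and the rest stay dark, the lines are probably mixed or partly silenced, both common in BY-2. Plate them thinly and screen individual microcalli.

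If everything stays faint, check the transcript by RT-qPCR. Poor induction points to silencing or weak XVE expression, so retransform and screen 30 or more fresh calli at 10 µM. Plenty of transcript with little full-length protein suggests an unstable fusion, so move the tag or change the linker.

The smaller band could just be mCherry breaking during boiling. Heat a sample more gently, and if that band dominates regardless, your signal may be largely free mCherry.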